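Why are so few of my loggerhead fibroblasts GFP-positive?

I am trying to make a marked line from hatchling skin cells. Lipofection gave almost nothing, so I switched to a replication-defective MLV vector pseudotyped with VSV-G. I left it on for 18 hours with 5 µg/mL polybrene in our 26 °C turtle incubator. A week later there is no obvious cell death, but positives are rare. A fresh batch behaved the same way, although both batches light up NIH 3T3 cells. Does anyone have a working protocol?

The usual approach is to infect cells at their growth temperature to spare them heat stress, but at 26 °C that costs you much of the vector's efficiency. MLV comes from a mammal, and its enzymes probably need more warmth, though that explanation has not been tested in these cells. Loggerhead fibroblasts can take one night at 37 °C and carry on growing afterwards.

Use this procedure under biosafety level 2 containment.

1. Let the cells reach about 40% confluence at 26 °C in a six-well plate.
2. For each well, combine 1 mL of filtered supernatant with 1 mL of complete medium. Your polybrene dose is within the conventional 4–8 µg/mL, so keep it.
3. **Put the plate at 37 °C, in humidified 5% CO₂, for 12–20 hours.** This is the change that matters, and 16 hours is convenient.
4. Remove the inoculum, add 2 mL of fresh medium, and move the plate back to the turtle incubator.
5. Read GFP after about three days, then again at five to seven days to allow for slow division.

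Something like one positive cell in three is a reasonable hope, but there is little evidence behind that figure. To see your own gain, infect replicate wells at 26, 30 and 37 °C with the same batch, dose and timing. At each temperature, leave some wells without vector, with and without polybrene, to distinguish chemical toxicity from heat injury. Judge by the number of live fluorescent cells that start dividing again. Should the warmest plate struggle, cut the hours or drop to 30 °C.

Only consider concentrating the stock once the temperature is settled. Keep the finished line at 26 °C, and verify that its chromosomes and appearance match those of the starting cells.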